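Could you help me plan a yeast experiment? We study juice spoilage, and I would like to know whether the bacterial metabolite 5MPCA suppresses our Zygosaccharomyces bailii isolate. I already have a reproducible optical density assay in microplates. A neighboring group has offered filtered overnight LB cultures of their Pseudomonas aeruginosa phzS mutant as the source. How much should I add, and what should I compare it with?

Settle the source before the dose. Despite the pathway logic, phzS mutant cultures may supply almost no 5MPCA, making a sensitive yeast look resistant. Other groups' experience is inconsistent, so test whichever filtrate you use by positive-mode LC-MS for m/z 239.0815.

I would make it in E. coli K-12, using a low- to medium-copy plasmid that constitutively expresses phzA-G, phzM and phzS frameshifted at position 998 of the gene. Give it a night in shaken LB at 30 °C. Leave the selective antibiotic in for better yield, once you know your yeast tolerates it. Clarify for five minutes at 7,000 × g and filter through 0.22 µm.

Supplement with 5 mM dithiothreitol just before dosing, then run well-aerated twofold dilutions from full strength. Treat empty-vector, phzA-G-only and intact-pathway filtrates identically.

Reduction improves antibacterial activity, but this preparation is unproven against fungi. Establish your own dose range, compare reduced with unreduced filtrate and titrate dithiothreitol separately. Your conclusion will concern 5MPCA mixed with its red derivatives, known as pyorubin.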